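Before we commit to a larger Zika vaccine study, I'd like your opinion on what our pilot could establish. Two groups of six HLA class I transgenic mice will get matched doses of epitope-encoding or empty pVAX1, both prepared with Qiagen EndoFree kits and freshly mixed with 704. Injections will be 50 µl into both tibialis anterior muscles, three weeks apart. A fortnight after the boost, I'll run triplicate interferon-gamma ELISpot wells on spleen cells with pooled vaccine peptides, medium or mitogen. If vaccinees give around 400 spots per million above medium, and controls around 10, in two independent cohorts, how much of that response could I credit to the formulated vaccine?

An interferon-gamma ELISpot counts cells that respond on restimulation. For short peptides, it relies on the spleen cells carrying class I molecules that can present them and on T cells having been primed against them. HLA transgenic mice meet those conditions when the epitopes match the transgene, and peptide recall does not depend on how the antigen was originally delivered.

Endotoxin deserves consideration because the plasmids come from bacteria. EndoFree purification is designed for this kind of material and typically leaves less than about 0.1 endotoxin unit per microgram, or roughly a nanogram at most in a 100 µg dose. Both groups receive similarly purified DNA, and acute innate activation should have subsided well before the fortnight ends. Any lingering spontaneous secretion would also appear in the medium wells. Endotoxin cannot itself create Zika peptide specificity, and a substantial adjuvant effect is unlikely at this level, particularly beside that of the DNA and polymer. The control value of 10 also shows that the peptide pool causes little nonspecific stimulation.

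A separate question is what presents the peptides. Some HLA transgenic strains retain mouse class I molecules, and longer peptides can recruit CD4 cells through mouse class II. With minimal HLA-matched epitopes in a strain lacking mouse class I, this is a small concern. Otherwise it could qualify a claim of HLA restriction, although the response would still be vaccine-induced.

Essentially the whole difference, about 390 spots per million spleen cells, can be credited to the formulated vaccine as a peptide-specific response. Reproduced in two cohorts with working mitogen controls, that would justify the larger study. The pilot would not show how much 704 adds, which needs a group given the vaccine plasmid without polymer. Nor would it identify the responding epitopes or establish protection, so individual peptide testing and a protection endpoint belong in the next stage.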